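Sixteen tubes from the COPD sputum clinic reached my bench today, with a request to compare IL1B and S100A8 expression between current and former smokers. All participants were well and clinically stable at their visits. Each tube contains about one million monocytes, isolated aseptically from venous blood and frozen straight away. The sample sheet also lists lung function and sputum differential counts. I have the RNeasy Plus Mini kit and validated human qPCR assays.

The clinic's name makes me think about bacterial DNA. In sputum pellets, bacteria probably survive the lysis buffer, so their DNA avoids the gDNA eliminator column and is later measured as RNA. Those samples call for 5 minutes of vortexing with 0.5–1.0 mm ceramic beads ahead of the column, which spares them repeated DNase digestion.

My tubes, though, hold monocytes taken aseptically from the blood of people who were well. Sputum appears only as counts on the sample sheet. These cells carry no meaningful bacterial load, so beads would add handling without any benefit.

I will lyse each pellet in 350 µL of RLT Plus, homogenise it through a shredder and remove human DNA on the eliminator column. Then I will purify the flow-through according to the kit instructions. I can read concentration and integrity numbers in the normal way. After reverse transcribing equal amounts, I will run the assays with the usual no-template and no-reverse-transcriptase controls, normalise to stable reference genes and compare the two smoking groups.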